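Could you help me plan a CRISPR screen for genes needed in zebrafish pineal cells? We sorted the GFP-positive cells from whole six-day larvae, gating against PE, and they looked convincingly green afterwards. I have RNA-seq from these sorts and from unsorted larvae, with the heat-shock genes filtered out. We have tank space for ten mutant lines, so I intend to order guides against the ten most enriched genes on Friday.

Hold the order, because those ten could be pancreatic genes. Digestive cells can glow enough to pass your gate and microscope, and their abundant, exclusive transcripts can outrank real markers against a whole-larva reference.

First annotate the leaders by organ. Set aside any digestive block and flag genes tracking it across sorts. Next, find established pineal-restricted markers in the ranking and draw candidates down to that depth, even if it is hundreds of rows. Give your tanks to genes that stain the pineal by in situ hybridization in intact larvae.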